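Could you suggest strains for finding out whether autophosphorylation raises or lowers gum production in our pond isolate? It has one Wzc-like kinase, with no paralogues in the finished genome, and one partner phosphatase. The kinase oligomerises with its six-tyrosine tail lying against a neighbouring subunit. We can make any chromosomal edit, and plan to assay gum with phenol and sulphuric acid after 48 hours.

You needn't fear a duplicate kinase masking the result, as the genome has none. What should guide your choice is that the regulatory site doubles as a binding surface. Editing such a place can cut two connections while you attribute the outcome to one. The gene regulator YAP illustrates this: a mutation meant to detach its partner TEAD also weakens association with another partner, SRF, so TEAD can appear necessary for responses that it actually restrains.

For you, the equivalent would be swapping tail tyrosines for phenylalanine. Besides preventing phosphorylation, this probably loosens the oligomer, much as phosphorylation itself does. An inhibitory modification could then look necessary for gum production, although evidence for that comes from a single organism.

Since phenylalanine may mimic the wrong state, leave all six tyrosines alone. Locate the catalytic Walker A lysine by alignment and change it to alanine, keeping the gene because export may need the protein. Also make a phosphatase deletion and the double mutant, which should behave like the inactive kinase. If gum rises with kinase inactivation and falls with phosphatase loss, phosphorylation inhibits production. The converse means that it stimulates production.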